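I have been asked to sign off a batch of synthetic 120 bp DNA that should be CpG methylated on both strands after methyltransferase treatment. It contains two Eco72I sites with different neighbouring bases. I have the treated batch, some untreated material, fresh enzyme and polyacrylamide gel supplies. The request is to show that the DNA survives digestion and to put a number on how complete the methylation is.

I need to know what a site with only one methyl does before I can interpret survival. It is tempting to call it blocked, since the methyl lies beside the scissile bond and the enzyme excess looks modest. Neither is a safe guide, and the catalog label will not settle it. At 1.8 units per pmol of single-site duplex for 16 hours at 37 °C, I should expect roughly half to be cut, with either strand methylated. Unmethylated DNA should vanish, and fully methylated DNA should persist.

1. I will anneal unmethylated, top-methylated, bottom-methylated and fully methylated oligonucleotides for each flanking context, making eight controls.

2. Starting from those conditions, I will confirm complete cutting of the unmethylated controls and survival of the fully methylated ones. My target has two sites, so matching units per site means 3.6 units per pmol of target.

3. I will measure h, the fraction cut, for each hemimethylated control on 20% polyacrylamide with 8 M urea. That gel counts nicked strands as cut, so I will add a native gel to see double-strand breaks.

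4. I will digest the batch under matching conditions and use the fragment pattern to obtain the cut fraction C at each site. Because C ≈ N + hH, with N unmethylated and H hemimethylated, incomplete methylation lies between C and C/h. If h were 0.5, then 3% cleavage would allow about 6% incomplete methylation. A half-cut site might have no full methylation at all.

5. I will check that MspJI cuts the batch and spares untreated DNA. That supports methylation without proving it is on both strands.

My sign-off will give a range for each site using my measured h. The one-half figure rests on little evidence, and it is not a rate ratio, because unmethylated DNA has already finished reacting by then. Changing the dose, time, substrate or enzyme, even to one recognizing the same site, means calibrating again.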